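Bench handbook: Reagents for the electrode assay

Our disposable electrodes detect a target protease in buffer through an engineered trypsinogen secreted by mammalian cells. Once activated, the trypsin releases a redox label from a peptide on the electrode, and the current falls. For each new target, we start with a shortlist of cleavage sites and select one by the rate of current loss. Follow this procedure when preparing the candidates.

1. Retain trypsinogen's full acidic propeptide upstream of the new site. Replacing it can lower expression and cut activity roughly fourfold, which the electrode cannot distinguish from poor cleavage.
2. Join the site directly to mature trypsin, because activation requires the exact N-terminus.
3. Retest weak candidates with and without the propeptide, recording yield and activity per milligram separately. Equal loading does not ensure equal activatable zymogen, and the benefit is unproven for most sites.
4. Exclude samples containing enterokinase, because it still triggers this construct.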